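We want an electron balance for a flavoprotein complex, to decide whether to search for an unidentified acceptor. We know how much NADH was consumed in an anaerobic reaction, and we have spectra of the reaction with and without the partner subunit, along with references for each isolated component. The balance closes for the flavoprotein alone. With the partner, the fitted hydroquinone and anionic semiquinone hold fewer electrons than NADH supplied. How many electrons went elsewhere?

Subtracting fitted products from electrons supplied is customary, but invents a leak if binding dims the semiquinone. Starting from oxidized flavin, missing electrons equal 2[NADH consumed] − 2[hydroquinone] − [semiquinone]. Every overlooked radical therefore looks like an escaped electron, even when the partner increases radical yield.

Test for dimming by mixing preformed semiquinone anaerobically with the partner and comparing against the dilution-corrected separate spectra. Verify radical survival by electron paramagnetic resonance (EPR). Then count radicals in matched endpoints, with and without partner, by calibrated, nonsaturating EPR, and recalculate the balance with those concentrations.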